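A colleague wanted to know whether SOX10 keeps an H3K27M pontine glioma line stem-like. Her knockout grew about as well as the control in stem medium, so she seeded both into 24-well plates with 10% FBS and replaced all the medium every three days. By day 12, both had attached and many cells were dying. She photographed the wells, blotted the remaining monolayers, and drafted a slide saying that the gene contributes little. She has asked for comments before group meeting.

Repeat the experiment for at least four to five weeks, and score the floating spheres that return after the die-off. On day 12, controls and knockouts can look alike even when only the controls will recover. The slide should say that the question remains open.

Use fresh cells with no serum history, at one million per T25, because small wells may contain too few resistant cells. Complete medium changes also discard floaters. A reasonable alternative is to exchange half twice a week, spin down the removed cells and put them back, without passaging.

Photograph weekly and let a control pilot determine the scoring day. In each of three independent runs, average ten random fields and scale by flask area divided by field area.

Continue to week 10 for the blot, giving spheres and monolayers their own lanes. Control monolayers may silence SOX10 and look like the knockout.

Regrowth is documented in few lines. If her controls remain sphere-free for a few months, this readout cannot judge the gene either way.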